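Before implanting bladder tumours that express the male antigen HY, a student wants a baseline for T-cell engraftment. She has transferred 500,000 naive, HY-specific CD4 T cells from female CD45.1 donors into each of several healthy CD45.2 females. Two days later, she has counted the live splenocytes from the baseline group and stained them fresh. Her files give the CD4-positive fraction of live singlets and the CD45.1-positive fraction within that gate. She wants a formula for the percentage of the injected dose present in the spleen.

Let S be the number of live splenocytes, c the fraction that are CD4-positive, and d the donor fraction within that gate. The spleen contains Sc CD4-positive cells, of which Scd came from the donor. If a fraction f of donors lacks CD4, the full donor count is Scd/(1 − f).

The question is whether f can be appreciable. It can when activated cells spend about a week with persistent antigen, as in a tumour. A CD4 gate then misses a granzyme-rich subset, and one has to start from the congenic marker.

Here the cells were naive, both donors and hosts are female, and no tumour has yet been implanted. There is no HY antigen to stimulate them, and they were stained without culture. Thus f is effectively zero, and the ordinary calculation holds:

Percentage of dose in spleen = 100 × Scd/500,000.

She should apply this to each mouse with her existing gates, entering c and d as fractions. The result is her splenic baseline, and it needs no correction.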